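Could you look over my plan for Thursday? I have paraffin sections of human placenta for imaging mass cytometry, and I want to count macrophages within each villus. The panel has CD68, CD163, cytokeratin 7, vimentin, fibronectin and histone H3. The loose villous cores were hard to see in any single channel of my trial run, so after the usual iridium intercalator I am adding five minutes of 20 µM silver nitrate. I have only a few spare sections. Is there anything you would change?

The change that matters is to drop the silver. It can precipitate with the iridium stain even at half your concentration. The resulting flakes register in both channels, so a villus could gain apparent nuclei that persist after you discard the silver data.

1. On Thursday, follow the antibodies with two Tris-buffered saline washes, ten minutes of intercalator and another five-minute wash. Finish with a quick dip in doubly distilled water and overnight drying at room temperature.
2. Use your trial images now to combine cytokeratin 7, vimentin and fibronectin, which together should show more than each does alone. Convert each to (intensity − P0.5)/(P99.5 − P0.5), where P denotes that channel's percentile. Limit the values to between zero and one, and average the channels that stained well.
3. Segment from this composite plus iridium, checking the nuclei against H3.
4. If silver still seems necessary, spend three spares on iridium, silver and the pair, rinsing in water before about 10 µM silver. The effect is poorly characterized and rinsing may not prevent it, so insist on flake-free sections with an intact nuclear pattern.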